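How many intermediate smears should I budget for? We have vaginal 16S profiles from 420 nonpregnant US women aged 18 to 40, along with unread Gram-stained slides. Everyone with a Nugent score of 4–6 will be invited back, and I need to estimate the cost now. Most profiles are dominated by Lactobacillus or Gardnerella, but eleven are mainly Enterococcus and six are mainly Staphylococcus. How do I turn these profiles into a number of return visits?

Most people would convert taxa to morphotypes and add the points. Missing lactobacilli earn four and cocci earn none, which would book all seventeen women for a return visit. However, communities dominated by Enterococcus or Staphylococcus most often score 0–3, so that calculation probably overspends. The reason is untested, although a few rods per field can lower a score while contributing few reads.

Build the budget by subtype instead. Match your taxon names to the VALENCIA reference and assign each sample to the centroid with the highest θ = Σpq / (Σp² + Σq² − Σpq), where p and q are the sample and centroid proportions. Inspect weak matches and near ties. Keep IV-C2 (Enterococcus) and IV-C4 (Staphylococcus) separate, and pencil in low as their likeliest category.

Then have slides from each subtype read blind, including all seventeen of these. Multiply each subtype's observed intermediate fraction by its number of women, and sum the results. Evidence on these rare subtypes is too thin to supply those fractions in advance.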